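A drop from a flagged blood culture can look empty under two different stains, and yet the bottle grows yeast. The cells may be so sparse or clumped that the sampled liquid holds none for either dye.

On a protein blot, antibodies from rival suppliers can all favour the wrong band, probably because they recognise overlapping regions and bind the same bystander. In both cases, one weakness seems to be casting several votes.

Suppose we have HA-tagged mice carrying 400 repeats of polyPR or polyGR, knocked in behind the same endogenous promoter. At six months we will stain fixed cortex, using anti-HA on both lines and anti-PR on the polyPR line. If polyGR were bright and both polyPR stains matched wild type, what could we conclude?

The two negatives would have one prerequisite, and tests with a common prerequisite fail together. Our section corresponds to the drop, and our antibodies to the dyes: both need enough accessible target in fixed tissue. We could wrongly declare the line silent.

Long polyPR at endogenous levels can escape both antibodies even when polyGR stains well, perhaps because of its conformation. So conclude only that it was not seen. Compare transcripts by quantitative RT-PCR of sequence common to both lines. Then extract unfixed cortex in RIPA with 2% SDS and run a polyPR sandwich immunoassay against wild-type background. If that is positive, report expression with unknown localization.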